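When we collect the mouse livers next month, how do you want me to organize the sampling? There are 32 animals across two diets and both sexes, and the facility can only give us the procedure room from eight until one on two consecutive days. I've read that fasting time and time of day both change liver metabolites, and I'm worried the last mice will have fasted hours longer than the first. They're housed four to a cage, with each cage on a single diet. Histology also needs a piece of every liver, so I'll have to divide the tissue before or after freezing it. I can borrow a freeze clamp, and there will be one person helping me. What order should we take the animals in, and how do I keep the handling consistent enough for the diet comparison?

Take four cages a day, one from each diet and sex combination, assuming you have two of each. Run them in back-to-back diet pairs: female A, female B, male B, male A on day one, then male B, male A, female A, female B on day two. Swap which diet leads if you like, but keep it balanced, and randomize mice within cages.

Allow ten minutes per mouse, starting cages at 9:00, 9:45, 10:30 and 11:15. Remove food four hours before each cage's slot, moving them to clean bedding with water. That limits fasting differences to half an hour, while the order balances time of day. It needs housing access from 5:00, so if that's impossible, I'd sample everyone unfasted. Avoid overnight fasting, which is severe for mice.

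Use one approved euthanasia method throughout, away from waiting animals. Divide the liver before freezing, since freezing spoils histology. Cut the same part of the left lobe and clamp it immediately with tongs cooled in liquid nitrogen, ideally within 30 seconds of death. Your helper clamps and records times while you put a 3 mm median lobe slice into formalin. Keep those roles, recool the clamp between mice, and store at −80 °C.

Rehearse beforehand with prelabelled tubes. Diet is assigned by cage, so account for cage in the analysis, as you have only four per diet.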